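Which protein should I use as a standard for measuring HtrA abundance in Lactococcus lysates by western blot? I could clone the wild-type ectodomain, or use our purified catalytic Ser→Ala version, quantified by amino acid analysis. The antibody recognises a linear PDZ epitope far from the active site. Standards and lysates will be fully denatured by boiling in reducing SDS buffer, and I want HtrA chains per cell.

Best answer: People will ask whether the mutation spoils antibody binding, but your epitope lies elsewhere.

You would, however, be substituting a dead enzyme for a live one, which is risky whenever an unintended difference between them reaches the readout. Ser→Ala can have such a side effect, still unexplained: a normally monomeric HtrA ectodomain can end up mostly hexameric. If you wanted the resting oligomeric state, you would need wild type, even after stripping the mutant of ligands.

But you are counting denatured chains. Six subunits give the same signal whether they entered the sample buffer together or separately, so your stock could be full of hexamers without changing the answer. Use the mutant you already have, and run the usual dilution series beside your lysates.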